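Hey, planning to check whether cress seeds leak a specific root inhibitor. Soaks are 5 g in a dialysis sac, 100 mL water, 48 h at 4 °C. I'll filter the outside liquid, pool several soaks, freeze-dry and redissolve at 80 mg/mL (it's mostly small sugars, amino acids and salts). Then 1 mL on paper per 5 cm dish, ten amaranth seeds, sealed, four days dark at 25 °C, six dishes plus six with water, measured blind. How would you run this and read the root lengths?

Let's write down what differs between our two sets of dishes. One has water, and the other has any inhibitor plus 80 grams per liter of small solutes. At an average molecular weight of 150 to 200, that is roughly 0.4 to 0.5 molar before the salts dissociate, giving a water potential of roughly −1 to −1.5 MPa. A few tenths of a megapascal can slow amaranth, and around −1 MPa many seeds may not germinate. The water control cancels none of this, so osmosis alone could produce the whole effect.

Would matching osmolality settle it? Only partly, because our concentrate also brings ions, amino acids and its own pH. Even a tenth of that mass as salts or amino acids means many tens of millimolar, enough to affect roots in ways that mannitol would not reproduce.

We also assume that both sets get four days of growth. If the concentrate delays germination by two days, we are comparing roots of different ages, and scoring ungerminated seeds as zero makes that worse.

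As planned, we should expect much shorter roots or failed germination whether or not cress releases anything specific. So we measure the concentrate's osmolality, conductivity and pH, then run 80, 40, 20, 10 and 5 mg/mL. Beside each we put a sorbitol or mannitol control matched for osmolality and pH, and ideally a mock mixture of the main sugars, amino acids and salts, keeping water as the baseline. We start with pregerminated seeds of similar radicle length, measure new growth, and plot it against osmolality. If the exudate follows the control curves, we have no evidence of a specific inhibitor. If its roots are clearly shorter at dilutions where the matched controls grow well, we have a candidate, and we fractionate to see whether the activity separates from the bulk solutes.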